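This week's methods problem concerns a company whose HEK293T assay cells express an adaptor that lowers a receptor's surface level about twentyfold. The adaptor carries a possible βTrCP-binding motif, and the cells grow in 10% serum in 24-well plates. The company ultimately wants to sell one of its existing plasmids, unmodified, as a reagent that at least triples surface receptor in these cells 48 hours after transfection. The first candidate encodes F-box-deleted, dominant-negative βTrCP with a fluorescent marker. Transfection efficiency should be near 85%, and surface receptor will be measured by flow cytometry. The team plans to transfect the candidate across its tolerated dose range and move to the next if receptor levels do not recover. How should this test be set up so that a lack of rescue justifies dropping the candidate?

My first thought is that a negative result would be ambiguous. The motif might be irrelevant, or the dominant negative might fail to outcompete endogenous βTrCP. That would normally send me to a known substrate, such as β-catenin, to confirm inhibition.

But would that result change this decision? The company needs this plasmid, unmodified, to triple surface receptor in these cells at 48 hours. If no tolerated dose does so, it fails whether the cause is weak expression, slow recovery or the wrong ligase. Serum effects on the pathway are likewise part of the conditions under which it must work.

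I do need to distinguish a failed product from a failed transfection, and the fluorescent marker already does that. At 85% efficiency, transfected cells need a rise of (3 − 0.15)/0.85, or about 3.4-fold, to triple the population mean. Twentyfold suppression leaves plenty of room. Gating only on the brightest cells could flatter a reagent that misses its overall target.

Could the measurement hide a real rescue? Adaptor-free cells might stain convincingly while the suppressed cells sit near autofluorescence, where tripling the specific signal barely changes the total. The twentyfold estimate suggests that the low level is measurable, and ordinary background subtraction and compensation for the marker should handle it. Transfection itself could shift receptor levels, so the comparison should be with marker-only vector at equal total DNA.

I would therefore run the planned titration in the usual medium against that vector, in three independent transfections, reading background-subtracted surface receptor across all live cells at 48 hours. If the marker confirms the expected delivery and the confidence interval stays below threefold at every tolerated dose, drop the candidate and move on. I cannot predict rescue from a possible motif, but I am confident that such a negative would justify rejecting this plasmid, while leaving βTrCP's involvement unresolved.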